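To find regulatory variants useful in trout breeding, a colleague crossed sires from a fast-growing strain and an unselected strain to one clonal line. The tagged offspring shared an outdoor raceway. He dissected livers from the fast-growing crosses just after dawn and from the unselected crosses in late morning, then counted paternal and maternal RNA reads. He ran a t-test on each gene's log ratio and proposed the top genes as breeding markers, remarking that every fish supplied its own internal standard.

Two alleles in one cell can respond differently to the same change in their surroundings, so their expression ratio need not hold steady through a morning. An allele that follows the liver's daily rhythm more strongly than its partner could appear on this list even if both strains carried it.

Strain and dissection time do not overlap here, so the list should be labelled confounded. Adding time to the test would rest on extrapolation. How large the drift is in trout liver is uncertain. Plotting ratios against time within each strain may reveal it, although seeing nothing would not rule it out.

I recommend sampling remaining siblings, alternating strains at each dissection station and writing down order, time, station and netting batch. He should then use precision weights to fit log2(paternal/maternal) = strain + batch + station + a cubic of order within station, choosing a simpler curve if fish are few. Before proposing markers, he should show how many genes track order, how many track strain, and how adjustment changes the strain effects.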